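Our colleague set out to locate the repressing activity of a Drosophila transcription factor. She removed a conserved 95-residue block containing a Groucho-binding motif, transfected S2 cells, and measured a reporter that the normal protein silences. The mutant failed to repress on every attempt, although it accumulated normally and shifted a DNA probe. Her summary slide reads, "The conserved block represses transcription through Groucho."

The slide makes two claims that this experiment cannot establish. Repression could reside in an adjacent segment that stops working when the block is removed, or the mutant could be mislocalized. Either would fit her blot and gel shift, however often she repeated them.

She should make abutting deletions of about 15 residues through the block and both sides of it. She should also shorten the same isoform from each end, supplying a common tag and DNA-binding domain. Retained repression is (mutant − empty vector)/(wild type − empty vector), with all signals taken from one experiment.

Any fragment that represses without the block shows that the block is dispensable. If that fragment contains a flank where the only damaging small deletion falls, the flank deserves the credit.

Each damaging deletion then needs equal-length scrambled or unrelated fillers. Restored repression suggests spacing, whereas continued failure suggests that sequence matters. Any other activity needs its own test.

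Groucho comes last, through several contact mutations with binding checked in cells. For now, the slide should read, "The deletion mutant does not repress."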